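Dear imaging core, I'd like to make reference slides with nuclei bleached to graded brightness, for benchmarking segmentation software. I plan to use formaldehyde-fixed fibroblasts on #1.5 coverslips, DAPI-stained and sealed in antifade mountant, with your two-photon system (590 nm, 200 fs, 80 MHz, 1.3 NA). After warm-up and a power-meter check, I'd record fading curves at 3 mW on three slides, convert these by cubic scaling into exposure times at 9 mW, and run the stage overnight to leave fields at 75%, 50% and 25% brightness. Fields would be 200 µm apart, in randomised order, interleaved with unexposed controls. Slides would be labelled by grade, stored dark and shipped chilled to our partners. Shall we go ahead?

Two-photon excitation at 590 nm corresponds in energy to about 295 nm, where DAPI absorbs, so bleaching is plausible. Fields 200 µm apart should not expose one another if the scans are smaller than that spacing, and the interleaved controls would reveal stray bleaching. Randomisation prevents overnight drift from tracking grade. Bulk heating should be slight at these average powers.

The weak step is converting 3 mW curves into 9 mW exposures. Measurements at one power cannot establish a power law. Two-photon absorption is quadratic, further absorption from excited states can make bleaching cubic or steeper, and saturation can flatten the response. At this short wavelength and tight focus, DNA absorption and ionisation may add other routes, so the exponent could change between the two powers.

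The consequences would be large. Cubic scaling shortens exposures 27-fold. Assuming simple exponential fading, a quadratic response would leave roughly 91%, 79% and 63% brightness, while a fourth-power response would leave roughly 42%, 13% and 2%. The power meter, calibration curves and unexposed fields would look correct in either case, and the grades would even fall in the right order. Nothing in the plan measures the brightness actually delivered.

The grades could also shift afterwards. DAPI binds noncovalently, so intact dye may migrate into bleached nuclei, particularly in a liquid mountant. Darkness and chilling would not fully prevent this, although its extent is uncertain.

The slides should be made with two changes. Record the fading curves directly at 9 mW with the production scan settings, and take exposure times from those. Then label fields by their measured whole-nucleus brightness relative to unexposed neighbours, using ordinary DAPI imaging after a chilled hold as long as shipping. The risk of mislabelling from cubic scaling is substantial, whereas recovery during storage is a lesser possibility.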